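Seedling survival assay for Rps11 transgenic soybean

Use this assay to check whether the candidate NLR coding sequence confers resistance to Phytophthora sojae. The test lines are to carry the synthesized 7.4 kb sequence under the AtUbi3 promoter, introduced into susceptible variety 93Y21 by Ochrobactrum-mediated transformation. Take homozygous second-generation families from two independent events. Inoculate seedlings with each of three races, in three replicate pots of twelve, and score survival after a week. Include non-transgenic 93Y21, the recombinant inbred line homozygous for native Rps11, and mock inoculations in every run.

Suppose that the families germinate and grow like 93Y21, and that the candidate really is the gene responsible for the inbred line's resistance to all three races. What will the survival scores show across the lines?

The expected result is that both transgenic families survive all three races at rates close to those of the Rps11 inbred line, with most or all of the 36 seedlings per line and race alive after a week. Most or all inoculated 93Y21 seedlings should develop spreading brown lesions and collapse. Mock-inoculated seedlings of every line should remain healthy. Because the families are homozygous, resistance should not segregate, although one event may protect somewhat better if it expresses the gene more strongly.

One might wonder whether the constitutive AtUbi3 promoter could produce enough receptor to switch on defence without the pathogen, giving survival unrelated to recognition. Autoimmunity strong enough to protect seedlings against a lethal inoculation would ordinarily bring stunting, spontaneous lesions or poor vigour. These families germinate and grow like 93Y21, so there is no sign of that cost in either event. The candidate is also, by our supposition, the gene that protects the inbred line against these races, and its normal activity is enough to account for survival. The promoter gives no reason to change the prediction.

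The straightforward reading holds. Expect high survival in both transgenic families and the inbred line, little or none in inoculated 93Y21, and essentially complete survival in the mocks. Agreement between two independent events makes an insertion-site effect very unlikely and supports the conclusion that the coding sequence is sufficient to confer resistance to all three races.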